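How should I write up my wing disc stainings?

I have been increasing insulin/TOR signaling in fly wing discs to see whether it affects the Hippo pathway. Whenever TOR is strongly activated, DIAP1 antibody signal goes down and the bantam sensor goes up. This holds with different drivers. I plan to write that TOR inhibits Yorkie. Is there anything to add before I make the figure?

Add transcriptional reporters, because high TOR can produce exactly that picture with no detectable Yorkie inhibition. DIAP1 seems to be lost after transcription. It and bantam both block apoptosis, so one death-promoting response could remove both, however many drivers you try.

Cross in fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer reporter. Run yki RNAi alongside to prove that you could see a drop. That control matters, since the case for Yorkie independence rests on limited negative evidence.

If the reporters fall, your claim is supported, especially with reduced enhancer binding and unaffected unrelated genes. Resolve conflicting readouts by Yorkie ChIP, allowing 150–200 discs per genotype, with IgG, unrelated-locus and yki RNAi controls.

Don't use Yorkie localization or phospho-S168 as a shortcut. When TOR is blocked, Yorkie gathers in pouch nuclei and loses phosphorylation even as target binding and transcription decrease.

With your present data, write: "TOR activation reduced DIAP1 protein and bantam activity. A Yorkie-independent explanation is favored under high TOR, although we did not measure Yorkie-dependent transcription."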